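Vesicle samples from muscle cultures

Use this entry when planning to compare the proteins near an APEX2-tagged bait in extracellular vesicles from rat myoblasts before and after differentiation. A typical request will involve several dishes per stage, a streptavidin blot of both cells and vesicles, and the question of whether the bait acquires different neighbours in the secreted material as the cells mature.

Labelled bands arise when APEX2, supplied with biotin-phenol and H2O2, tags nearby proteins, so carrying the enzyme is not enough. In human HEK293 cells overexpressing APEX2-GABARAP, dosing the dish tags the cells but gives no detectable vesicle biotinylation, while dosing a vesicle pellet does. For rat muscle, do not assume that dish labelling reaches the vesicles.

1. Draw off medium conditioned for 48 h with exosome-depleted serum before adding reagents, so that the vesicles get their own reaction.
2. Centrifuge at 300 × g for 10 min and 2,000 × g for 20 min to discard cells and debris.
3. Concentrate tenfold (2,500 × g, 12 °C) and precipitate with polymer, which gathers the vesicles and removes most medium.
4. Label the pellet undisturbed, starting from live-cell conditions, then quench. Omit peroxide from a duplicate to show background.
5. Label the cells independently, because their signal cannot vouch for the vesicles.
6. Blot equal amounts of RIPA lysate with streptavidin-HRP, and compare the two stages by each pellet's signal above its no-peroxide duplicate.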